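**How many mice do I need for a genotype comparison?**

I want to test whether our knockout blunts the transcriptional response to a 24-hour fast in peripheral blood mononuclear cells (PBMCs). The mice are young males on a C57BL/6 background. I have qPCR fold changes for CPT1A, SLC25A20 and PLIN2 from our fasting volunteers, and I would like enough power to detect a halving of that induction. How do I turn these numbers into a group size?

Change the endpoint first, because your wild-type mice may have no induction to halve. Those PPARα targets go up in human PBMCs, but after 24 hours of fasting, mouse Cpt1a and Slc25a20 do not clearly increase and Plin2 decreases. Base the comparison on repression of Srebf1, Insig1 and Scd1, which belong to the insulin-responsive SREBP-1 pathway.

Get the effect size from a wild-type pilot. This also checks the panel in your colony, which matters because the evidence is thin and labs disagree. Bleed fed mice two hours after lights-on, then at the same hour a week later after fasting. Partly fasted baselines will shrink the effect. Verify the fast by reduced glucose and insulin, β-hydroxybutyrate near 1 mM and about 13% weight loss.

Normalize each target Ct by subtracting mean reference Ct, then take fasted minus fed to get ΔΔCt. Repression makes this positive, so 2^(−ΔΔCt) is below one. Average the three ΔΔCt values within each mouse.

For 80% power at a two-sided 5% level, you need roughly 16s²/d² mice per genotype. Here, s is the standard deviation of that score and d is the genotype difference you want to detect, such as half the pilot mean.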